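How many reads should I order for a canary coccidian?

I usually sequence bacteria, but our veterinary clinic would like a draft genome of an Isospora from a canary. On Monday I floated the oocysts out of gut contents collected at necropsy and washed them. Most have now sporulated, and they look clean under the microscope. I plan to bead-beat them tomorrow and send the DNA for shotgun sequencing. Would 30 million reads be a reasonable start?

Your extraction date may matter more than your read count. In the related Eimeria, fresh, cleaned oocysts can give almost no parasite reads. Storage can raise coverage tens of times, mostly well after sporulation, probably because host and bacterial DNA decays. Organellar reads remain minor.

Keep yours agitated in 2% potassium dichromate at about 21°C until five weeks after harvest, then wash and extract. The evidence is thin and may not transfer to Isospora, so measure parasite nuclear copies per nanogram by qPCR on weekly aliquots, and proceed when that levels off.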